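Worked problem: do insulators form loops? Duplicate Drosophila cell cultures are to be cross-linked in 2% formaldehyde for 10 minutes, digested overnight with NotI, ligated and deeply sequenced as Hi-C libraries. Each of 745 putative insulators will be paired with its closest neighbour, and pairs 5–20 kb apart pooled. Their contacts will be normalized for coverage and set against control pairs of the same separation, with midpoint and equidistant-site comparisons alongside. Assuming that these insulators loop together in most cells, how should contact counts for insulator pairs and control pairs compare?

Hi-C detects a contact when the cut ends of two cross-linked restriction fragments are ligated together. It can therefore locate contacts only to the nearest fragment, and it cannot report a loop between two sites on the same fragment.

NotI recognizes the eight-base sequence GCGGCCGC. That occurs about once every 65 kb in random DNA with equal base frequencies. At the fly's roughly 42% GC content, a rough estimate is once every 250 kb. Either spacing is far larger than the 5–20 kb separating these insulators.

Most pairs will consequently sit on a single fragment, usually far from its ends, and produce no informative junction whether they loop or not. The few that straddle a cut site will lie on adjacent fragments, whose ligation reflects contacts along the whole of both fragments as well as simple religation. The control pairs, midpoints and equidistant sites have the same limitation. Deeper sequencing and coverage normalization cannot recover junctions that were never made.

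Insulator and control pairs should therefore look essentially alike, with few or no usable counts, even if the loops are present in most cells. That result would say nothing against looping. To test the idea, use a four-base cutter such as DpnII, which gives fragments of a few hundred base pairs, or use Micro-C. At that resolution, frequent loops should appear as an excess of insulator-pair contacts over the distance-matched controls.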